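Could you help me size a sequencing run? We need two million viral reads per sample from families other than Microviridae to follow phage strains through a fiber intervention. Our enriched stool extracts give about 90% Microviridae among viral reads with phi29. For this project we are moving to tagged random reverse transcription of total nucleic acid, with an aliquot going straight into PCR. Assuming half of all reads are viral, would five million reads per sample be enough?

Budget at least forty million for now. Five million works only if Microviridae fall to a fifth of viral reads, and your new workflow may well leave them at 90% or higher.

1. Calculate depth as target reads/[viral fraction × (1 − Microviridae share)]. At 90%, that is 2 million/(0.5 × 0.1), or 40 million. Get a quote for 80 million too, which covers 95%.

2. Work out maximum primer carryover by multiplying its reverse transcription concentration by the aliquot volume over the PCR volume. A few tenths of a micromolar is enough to prime. Reverse transcriptase copies single-stranded DNA, and leftover primer plausibly adds the second tag, so these genomes need no separate second-strand step.

3. Pilot the exact protocol on several donors with existing phi29 data, then recalculate. The evidence is limited and not all labs see the same thing.

4. Include known amounts of single- and double-stranded spike-ins to learn whether amplification is skewing recovery. Getting 90% again cannot tell you, since both workflows may favor the same templates.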